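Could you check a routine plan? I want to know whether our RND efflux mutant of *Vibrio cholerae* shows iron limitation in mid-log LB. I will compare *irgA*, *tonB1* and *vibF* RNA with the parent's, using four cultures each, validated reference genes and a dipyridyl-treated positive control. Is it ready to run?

You are inferring a state from gene expression in a mutant, which misleads if the mutation reaches the readout by a separate path. Similarly, a lysosome inhibitor can erase a senescence stain from cells that still look senescent, probably by disabling the staining enzyme.

In your mutant, that path runs through the stress regulator CpxR, which raises *hutA* without evidence of iron shortage. Adding iron or removing siderophore synthesis shuts it off, mimicking rescue. But your three genes do not rise with Cpx activation under these conditions, so run the plan as written. Calculate each mutant-to-parent ratio. If all stay flat while dipyridyl raises them, report no evidence of iron limitation in LB.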